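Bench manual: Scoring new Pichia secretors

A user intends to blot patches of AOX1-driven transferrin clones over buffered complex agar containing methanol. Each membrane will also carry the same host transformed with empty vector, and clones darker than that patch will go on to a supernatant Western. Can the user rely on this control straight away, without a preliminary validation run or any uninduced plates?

The customary negative is a methanol-free plate, but strong secretors can stain fully there, as an albumin-secreting MutS strain does. Your control avoids that problem and needs no separate trial.

1. Keep empty vector on every membrane, since it shows background under identical staining. If it is dark, fix that first.
2. Skip uninduced plates, since you aren't testing induction. They qualify as negatives only once your strain stains no darker than empty vector on one isolated from methanol vapor.
3. Send clones above background to the Western as planned, to confirm product.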